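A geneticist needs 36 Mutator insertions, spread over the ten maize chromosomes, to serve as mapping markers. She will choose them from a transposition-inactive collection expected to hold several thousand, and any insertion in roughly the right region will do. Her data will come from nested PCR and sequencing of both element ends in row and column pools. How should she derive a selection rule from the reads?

The usual filter keeps strong sites with both junctions, and its flaw is that it discards real insertions. The loss follows from how the reads arise. Each end is recovered separately and often unequally, leaving about a quarter of sites one-ended. Counts span a several-hundredfold range between insertions, although one insertion detected in both pools usually agrees within twofold.

For a complete catalog, she could therefore accept either end in one row and one column, sampled from opposite leaves. She would keep one-ended or weak calls if about 20, each tested in several siblings, confirmed about as often as strong ones.

Here, however, she needs only 36 interchangeable markers. Starting with N candidates, the two-junction rule leaves about 0.75N. Keeping the stronger half of those leaves about 0.375N. Supposing N is 4,000, that is 1,500 sites, or some 40 for every marker needed. The discarded insertions cost her nothing.

She should filter strictly, take strong, two-ended sites assigned to one row and one column, and design her assays for 36 well-spaced ones.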